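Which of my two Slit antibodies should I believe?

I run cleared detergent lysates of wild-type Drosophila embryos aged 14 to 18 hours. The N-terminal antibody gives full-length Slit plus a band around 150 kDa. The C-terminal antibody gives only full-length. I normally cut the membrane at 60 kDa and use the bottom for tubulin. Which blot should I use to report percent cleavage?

Your 150 kDa band indicates cleavage, and the absence of its partner tells you nothing reliable about the extent. Neither blot gives a percentage until you know that fragment and precursor are recovered and detected comparably.

Start by probing an uncut membrane. Depending on the lab, the C-terminal piece is either obvious around 80 kDa without collagenase or seldom seen until collagenase brings it up around 40 kDa. That discrepancy is unexplained, so look for both. An authentic 80 kDa band should nearly vanish in amontillado mutants.

If you see neither, search what you normally throw away. Boil the insoluble pellet in SDS. Also gently Dounce fresh embryos in M3, collect the cells, and save the medium for blotting. Give the washed cells, in 20 µL of PBS, 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, leaving a matched tube untreated. Spin seven minutes at 4,000 × g and run both fractions.

Appearance only after digestion would fit matrix retention, but make sure the enzyme doesn't simply clip soluble full-length Slit.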